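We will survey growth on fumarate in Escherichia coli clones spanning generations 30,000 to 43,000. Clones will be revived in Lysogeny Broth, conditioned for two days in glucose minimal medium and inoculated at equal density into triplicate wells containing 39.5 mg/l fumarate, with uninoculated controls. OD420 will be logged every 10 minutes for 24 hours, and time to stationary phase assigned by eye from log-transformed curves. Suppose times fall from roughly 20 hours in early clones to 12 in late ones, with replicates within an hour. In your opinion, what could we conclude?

Following a cell through your protocol, it wakes in rich broth, spends two days in glucose minimal medium, and reaches the well with its glucose exhausted. With ordinary dilutions, too little broth or glucose travels with it to support appreciable growth. It must then leave stationary phase, induce dicarboxylate uptake and gluconeogenesis, and grow until the fumarate runs out. Your endpoint includes all those stages, so a cell that adjusts sooner could finish earlier without dividing faster. Lag could account for several of the eight hours, which affects the explanation but still represents better performance under these conditions.

I would also consider whether the cell is eating only fumarate. If your base is Davis-Mingioli, it contains citrate, which any citrate-using clones could exploit. However, that would give a plateau many times higher than 39.5 mg/l fumarate can support, so it would be obvious in your curves. For citrate-negative clones, or a citrate-free base, the concern disappears.

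Finally, so little fumarate gives a small signal, roughly a few hundredths of an OD unit, and the bend in a log curve is somewhat subjective. That might shift a call by an hour or two, but hardly by eight, given blank correction, ten-minute readings and replicates agreeing within an hour. Comparable plateau heights will also show that late clones are not simply stopping early with less growth.

You could reasonably conclude that the later clones have evolved improved growth on fumarate, completing growth about eight hours sooner after transfer from glucose. I would report it as reduced time to stationary phase and use the existing curves to see how much comes from shorter lag and how much from faster exponential growth. The survey would show when the improvement appeared among your sampled clones, though it would not establish the mutation responsible or that fumarate itself was the selective agent.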